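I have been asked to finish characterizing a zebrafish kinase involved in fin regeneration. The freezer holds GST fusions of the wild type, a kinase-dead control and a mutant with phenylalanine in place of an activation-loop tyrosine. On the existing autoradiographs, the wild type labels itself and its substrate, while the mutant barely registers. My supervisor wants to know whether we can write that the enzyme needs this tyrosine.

My first thought is to repeat the assay, perhaps with ATPγS. But that would only tell me again how this GST fusion behaves. A conservative mutant can be nearly dead on GST and active on MBP while the wild type works on both, so my healthy wild type does not clear the tag. GST dimerizes and might exaggerate a defect, whereas MBP might stabilize a marginal protein and hide one. A second tag therefore comes before any new substitutions.

First, I will prepare wild type, mutant and kinase-dead protein with each tag in parallel, making independent preparations. I will cleave part of each and remove the tag, remembering that folding or phosphorylation differences acquired during expression may persist.

Next, I will measure autophosphorylation and substrate phosphorylation side by side in the linear range. The fusions differ in mass, so I must match molar concentrations. For each format, I will calculate (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate), then ask whether formats differ more than preparations do.

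If the ratio is always near zero, I can write "required in vitro." If activity always survives, the substitution is tolerated. Otherwise, I will report a construct-dependent effect and examine aggregation, stability and activation-loop phosphorylation. A glutamate mutant may settle nothing, since it can inactivate a kinase even where phenylalanine is tolerated. Any claim of phosphorylation needs direct detection.

Finally, I will propose expressing the mutant from its native promoter in null fish, beside a wild-type rescue at comparable protein levels. Failure to rescue could reflect either regulation or catalysis.

The evidence for such tag effects is thin, their cause is unsettled, and cleavage is only a precaution. My own comparison will show whether this kinase is affected. For now, the draft will say, "The mutant had little activity as a GST fusion, so a requirement for this tyrosine remains provisional."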